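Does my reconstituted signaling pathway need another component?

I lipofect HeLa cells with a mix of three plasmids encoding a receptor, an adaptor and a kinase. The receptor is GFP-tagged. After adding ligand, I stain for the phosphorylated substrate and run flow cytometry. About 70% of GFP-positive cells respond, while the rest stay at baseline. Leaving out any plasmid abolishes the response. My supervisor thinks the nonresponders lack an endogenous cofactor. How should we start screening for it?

First check whether the nonresponders express your adaptor and kinase. Premixed lipofection delivers thousands of copies, yet only around half of expressing cells may show all three plasmids. Doubling the DNA is unlikely to fix that.

Among GFP-positive cells, the complete share is c / [c + q(1−c)]. Here c is the complete share of expressing cells, and q, the share of partial cells showing GFP, is 1/3 to 2/3 for similarly behaving plasmids. With c around one half, you get an estimated 60% to 75%. Your response rate could therefore arise without any missing cofactor.

That c has little evidence behind it across cell lines and reagents, so measure yours. Give the adaptor and kinase plasmids their own bright reporters, clear of your antibody channel. Compensate using single-plasmid transfections, and set each threshold on cells given only the other two. Gate singlets that were alive at fixation, record any-positive and triple-positive fractions, and compare responses in triple-positive, partial and negative cells.

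Consider a screen only if a substantial group of triple-positive cells still fails to respond.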